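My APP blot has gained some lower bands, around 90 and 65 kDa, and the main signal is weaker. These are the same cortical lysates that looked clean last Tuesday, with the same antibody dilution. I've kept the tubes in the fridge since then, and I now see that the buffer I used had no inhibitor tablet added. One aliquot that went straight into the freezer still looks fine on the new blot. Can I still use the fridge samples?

No, not for measuring APP. Days in the fridge without inhibitors have almost certainly allowed proteolysis, and the intact frozen aliquot on the same blot clears the antibody and transfer. Adding inhibitors now won't reverse it, and you can't correct by summing the bands or normalising to actin, because each tube and protein degrades differently.

For the next run, I would do the following.

1. Use frozen aliquots if you have them for every sample, adding inhibitors as they thaw on ice. Any leftovers heated in sample buffer last Tuesday and then frozen should also be fine.
2. Otherwise, re-extract in cold buffer with fresh protease inhibitors and 1 to 5 mM EDTA, checking that your protein assay tolerates it. Prepare the whole comparison set alike, rather than mixing old and new extracts.
3. Freeze single-use aliquots at −80 °C the same day. Heat a portion in reducing sample buffer at 70 °C for ten minutes and freeze that too, ready for repeats.
4. Run the good aliquot alongside as a reference for intact APP.

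If there is no more tissue, rely on last Tuesday's blot, provided it wasn't saturated. The fridge lysates can still serve for practice gels, but label them as degraded, and don't interpret the 90 and 65 kDa bands as biological processing.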